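A plant geneticist would naturally assume that unbroken-looking chromosomes have been repaired. In some Arabidopsis mutants, however, chromosomes that appear sound in the first meiotic division fragment in the second. The pieces were probably held against their sister chromatids, so repair must be judged after these part.

An algal ecologist might similarly trust a healthy fluorescence ratio measured in darkness. Cells kept for months can retain that ratio with no detectable photosynthetic electron transport. Their activity has to be tested by making them work under a series of light intensities.

The reassuring observation in both fields is made before the system faces its real task.

**Worked case**

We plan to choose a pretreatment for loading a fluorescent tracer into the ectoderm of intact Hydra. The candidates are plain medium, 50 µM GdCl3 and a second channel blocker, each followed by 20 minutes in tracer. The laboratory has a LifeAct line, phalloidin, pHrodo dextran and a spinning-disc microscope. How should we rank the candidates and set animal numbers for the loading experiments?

Some of these tools report readiness to act, and ranking by them rewards a treatment even if the action is never completed. Actin cups occupy the position of the sound-looking chromosomes and the dark ratio. Keeping tracer after a wash is the real task. A cup ranking would favour gadolinium over plain medium and promise loading that may never appear.

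In intact Hydra, 50 µM GdCl3 yields markedly more cups but no detectably greater number of filled macropinosomes after 20 minutes. The cause remains open, and the second blocker could behave differently. Rank all three by retained dextran. Pulse them in parallel, wash, relax in 2% urethane and image immediately, using at least three independent preparations of about ten animals per condition. Until a candidate beats plain medium in that assay, calculate animal numbers from the untreated vesicle yield.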